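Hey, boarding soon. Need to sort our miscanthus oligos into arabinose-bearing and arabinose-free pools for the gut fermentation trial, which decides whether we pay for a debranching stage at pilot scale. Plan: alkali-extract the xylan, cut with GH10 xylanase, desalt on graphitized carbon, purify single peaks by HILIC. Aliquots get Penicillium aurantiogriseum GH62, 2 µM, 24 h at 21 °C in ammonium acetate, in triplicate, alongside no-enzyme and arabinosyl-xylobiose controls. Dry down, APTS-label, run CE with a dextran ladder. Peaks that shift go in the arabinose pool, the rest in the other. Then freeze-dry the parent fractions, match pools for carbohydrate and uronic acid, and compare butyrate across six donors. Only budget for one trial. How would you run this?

We can follow an oligosaccharide through the process and see where it might land in the wrong tube. Alkali strips acetyl and feruloyl esters, which changes the material, but it does so for both pools and leaves arabinose linkages intact. Graphitized carbon may retain some larger or acidic species, which mainly costs yield. Ammonium acetate could feed butyrate production, but the digest buffer only touches analytical aliquots. Acidic APTS labelling could clip arabinofuranose, although the no-enzyme controls should reveal that as extra peaks.

The enzyme is harder to clear. GH62 removes terminal arabinose from singly substituted xylose residues. It generally leaves doubly substituted xylose alone, and it cannot remove an arabinose capped by another sugar. Grass xylans, including miscanthus, carry side chains in which xylose is linked to position 2 of the arabinose. That bond survives alkali, and GH10 leaves such branches in short oligosaccharides. So a shift is good evidence of arabinose, while an unmoved peak could be either arabinose-free or simply resistant.

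Would our controls notice? Arabinosyl-xylobiose is an easy substrate, so it only shows that the enzyme is active. Longer digestion is unlikely to overcome specificity, and a dextran ladder gives mobility without composition. Even intact mass would not help, because arabinose and xylose weigh the same. We could therefore load the supposedly arabinose-free pool with branched material, shrink the butyrate difference, and wrongly reject debranching. Matching carbohydrate and uronic acid would not expose this.

I am fairly sure the misassignment risk is real, though its size depends on your material. We should make one change before pooling: hydrolyse an aliquot of each parent fraction with trifluoroacetic acid, measure arabinose and xylose by HPAEC-PAD against similarly treated standards, and assign pools from that composition. Unshifted peaks containing arabinose then join the arabinose-bearing pool, and the fermentation runs as planned.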